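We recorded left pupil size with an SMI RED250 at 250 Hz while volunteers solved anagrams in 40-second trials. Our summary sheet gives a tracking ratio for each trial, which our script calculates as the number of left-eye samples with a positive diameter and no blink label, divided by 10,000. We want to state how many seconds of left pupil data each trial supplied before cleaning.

A hasty conversion to seconds would overstate the data if the ratio came from BeGaze, which counts blink-labeled time as tracked, even when the "blink" is a long dropout. Your script, however, counts only measured samples outside blinks in the analyzed eye.

The camera samples 250 times per second, so a trial offers 250 × 40 = 10,000 samples. If N are valid, your ratio is R = N/10,000. Each sample represents 1/250 second, so measured time is N/250 = R × 40 seconds. Go ahead and multiply the ratio by the duration.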